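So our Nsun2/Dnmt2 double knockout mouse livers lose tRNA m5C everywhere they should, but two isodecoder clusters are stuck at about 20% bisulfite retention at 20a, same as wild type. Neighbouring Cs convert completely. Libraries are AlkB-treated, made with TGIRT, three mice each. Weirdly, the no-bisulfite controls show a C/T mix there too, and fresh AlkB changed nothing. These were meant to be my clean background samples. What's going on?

This is most likely a modified uridine, probably acp3U, that TGIRT partly misreads as C. It occurs at 20a, resists AlkB and needs neither Nsun2 nor Dnmt2. Since m5C reads as plain C without bisulfite, it cannot explain the mix in your controls, and your knockouts should still be good background samples.

I would check in this order.

1. Look up 20a in every gene in both clusters. If some encode T while the reference has C, misreads are being scored as retention. A mixture of genes alone would explain the untreated C/T mix, but ordinary Cs would vanish with bisulfite.

2. Assign the untreated reads to individual genes using other distinguishing positions. C calls on T-encoding genes, especially with other mismatches or stops, support a modified U.

3. If the signal instead follows C-encoding genes, check for a slipped D-loop alignment or a strain variant by sequencing the genomic loci. Residual m3C is less likely given the fresh AlkB, provided m3C32 mismatches cleared in those libraries.

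Then split the clusters or mask 20a in both genotypes, and exclude it from your background estimate. If you need to name the modification, use LC-MS on the purified tRNAs, or deplete Dtwd2, the enzyme for acp3U at 20a, in a mouse cell line and see whether the signal falls.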